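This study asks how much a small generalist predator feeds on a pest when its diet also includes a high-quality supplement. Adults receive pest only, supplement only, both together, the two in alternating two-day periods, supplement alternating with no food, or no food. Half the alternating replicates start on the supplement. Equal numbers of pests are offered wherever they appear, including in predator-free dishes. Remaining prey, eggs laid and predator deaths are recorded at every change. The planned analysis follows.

Each count arises from the prey on offer and from what the predator ate beforehand. Animals confined to poor prey stay hungry and keep attacking. Those just taken off rich food appear to live on reserves, and eat little even when nothing else is available. Halving pest-only consumption can therefore overestimate intake under alternation two- to threefold.

We will first compare fecundity on the single foods, since a large gap predicts strong suppression. After correcting for background losses and predator deaths, we will calculate r as consumption per pest period on each mixed diet divided by consumption on pest alone. Overall relative intake will be reported as r × f, with f the fraction of time pests were present.

Provisional expectations are 0.3 × 0.5 = 15% for alternation and 0.1 × 1 = 10% for simultaneous feeding. These rest on limited evidence and will be replaced by estimates spanning several cycles.

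Finally, if predators alternating supplement with nothing perform as well as those alternating it with pests, we will conclude that the pest adds little nutrition.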